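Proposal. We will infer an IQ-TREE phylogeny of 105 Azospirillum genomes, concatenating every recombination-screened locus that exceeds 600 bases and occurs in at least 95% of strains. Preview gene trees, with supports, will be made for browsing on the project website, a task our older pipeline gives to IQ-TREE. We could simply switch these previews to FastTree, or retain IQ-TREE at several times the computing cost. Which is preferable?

Review. A patchy matrix is the common complaint about such projects, but the occupancy requirement answers it. My attention went to the exchange of programs, since any numerical rule downstream may depend on which one supplies its values. FastTree reports much higher supports than IQ-TREE's SH-aLRT, probably because of its fixed model, and a mean-support filter inherited from IQ-TREE can consequently stop rejecting almost anything.

For that to happen, support has to decide which loci are kept. Here admission rests on length and presence across strains, both read directly from the alignments. The same loci will be concatenated whichever program draws the previews, and there is no support cutoff to recalibrate.

I recommend the cheaper option. Make the previews with `FastTree -nt -gtr -gamma` in double precision, and infer the concatenated tree in IQ-TREE as proposed.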